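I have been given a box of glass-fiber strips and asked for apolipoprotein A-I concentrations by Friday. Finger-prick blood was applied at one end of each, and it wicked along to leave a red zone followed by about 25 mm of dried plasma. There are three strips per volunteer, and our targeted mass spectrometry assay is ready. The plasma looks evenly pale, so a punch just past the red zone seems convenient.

That punch would overstate my concentrations, because the first 5 mm past the red cells can yield nearly twice the protein per area of the rest. I will discard it and extract one full-width piece from 5 to 20 mm, keeping the position fixed because recovery still declines gently there. If proteins shift together between a volunteer's replicates, I will multiply each response by mean total protein over that strip's total, keeping the raw values too. These distances rest on limited evidence, so I will first check consecutive 5 mm sections on spare strips.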